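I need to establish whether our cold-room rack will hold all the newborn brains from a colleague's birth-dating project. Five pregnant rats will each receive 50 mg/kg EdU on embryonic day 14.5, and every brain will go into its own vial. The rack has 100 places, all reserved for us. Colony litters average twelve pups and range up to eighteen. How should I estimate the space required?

Most people would first worry about competition for cold-room space, but the whole rack is ours.

The easy method is to use colony records, although those describe animals that were never dosed. Days of carrying a foreign compound can injure developing tissue and leave fewer survivors than such records predict. That may well happen here, since a single EdU injection above about 25 mg/kg can reduce rat litter size. Someone who had to guarantee a minimum yield would do better at 10 to 25 mg/kg.

My question, though, concerns the maximum. The number of embryos is set well before the injection, and any loss afterwards can only free up places. If untreated litters would fit, these will too.

I will use the records without adjustment. Five average litters need sixty places, and even five of our largest would need only ninety, so I can tell my colleague that the rack is enough.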